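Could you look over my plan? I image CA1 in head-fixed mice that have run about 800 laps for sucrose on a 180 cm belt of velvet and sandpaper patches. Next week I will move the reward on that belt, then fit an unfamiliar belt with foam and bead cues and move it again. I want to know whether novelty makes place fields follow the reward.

The usual analysis credits any difference between belts to novelty, but your unfamiliar belt is also each mouse's second environment. There, CA1 can become mostly goal-referenced and stay so after equal training.

The essential addition is another reward move once the foam belt has also accumulated 800 laps. A return toward the velvet baseline supports novelty, while a continuing bias supports an effect of history. Finish that baseline before any foam exposure, and never pool the belts as familiar. Keep some mice on velvet to control for time and repeated moves, and reverse the belt order in your next cohort.

For each test, record 100 laps before and after a 90 cm reward move. Among cells with reliable fields in both blocks, count circular peak shifts up to about 15 cm as space-referenced, those from about 75 cm as goal-referenced, and the rest as intermediate.

Evidence for persistence is thin, and labs disagree for unknown reasons, with spatial coding able to survive in virtual reality. Let your own late test decide.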